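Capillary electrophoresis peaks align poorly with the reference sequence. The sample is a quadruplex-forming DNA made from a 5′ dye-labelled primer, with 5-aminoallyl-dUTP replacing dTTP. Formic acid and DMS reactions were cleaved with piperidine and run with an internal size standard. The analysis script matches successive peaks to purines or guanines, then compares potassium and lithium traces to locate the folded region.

Correct the script's list of expected peaks first. Aminoallyl-dU (X) is a cleavage site in both reactions, and the resulting fragments will appear in a capillary just as on a slab gel. A reference that codes X as silent T makes the script give each X peak to the next purine or guanine, so errors accumulate with fragment length.

Give X its own symbol. Allow A, G and X in the formic acid trace, and G and X in the DMS traces. Leave primer thymines as gaps. Set the expected length for residue n to n−1, but anchor the alignment on a characteristic peak group, since the dye and modifications can alter apparent sizes.

Subtract the baseline, normalise areas to total trace signal, and evaluate 1 − (potassium area / lithium area) at G positions only.

Avoid filtering X peaks by height, because the evidence for this cleavage is scant and does not establish their size. If the fit remains uncertain, run DNA made with dTTP and look for the peaks that drop out.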